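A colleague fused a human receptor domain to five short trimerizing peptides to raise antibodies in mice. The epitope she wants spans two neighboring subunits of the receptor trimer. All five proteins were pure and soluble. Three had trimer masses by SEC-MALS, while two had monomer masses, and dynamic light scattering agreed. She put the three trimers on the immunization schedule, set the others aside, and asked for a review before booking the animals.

Light scattering results like these reflect the species that predominate in the test buffer. A peptide that associates weakly leaves most molecules unassembled, particularly after dilution on a column, and its fusion is reported as a monomer.

That reading can mislead when the goal is simply a stronger response to epitopes present on each subunit. An apparently monomeric fusion may still outperform unfused antigen in animals, so a size requirement can discard a useful immunogen.

Her epitope, however, spans two subunits. It exists only when those subunits are held together, and a stronger response to isolated subunits would not supply the antibodies she needs. Sizing therefore measures a property that her immunogen must have, and her selection is sound.

She should proceed with the three trimers, making the usual check that the receptor domains adopt their native arrangement. She can then immunize at matched dose and adjuvant and screen for antibodies that recognize the native trimer in preference to the monomer. The other two constructs can stay in the freezer.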